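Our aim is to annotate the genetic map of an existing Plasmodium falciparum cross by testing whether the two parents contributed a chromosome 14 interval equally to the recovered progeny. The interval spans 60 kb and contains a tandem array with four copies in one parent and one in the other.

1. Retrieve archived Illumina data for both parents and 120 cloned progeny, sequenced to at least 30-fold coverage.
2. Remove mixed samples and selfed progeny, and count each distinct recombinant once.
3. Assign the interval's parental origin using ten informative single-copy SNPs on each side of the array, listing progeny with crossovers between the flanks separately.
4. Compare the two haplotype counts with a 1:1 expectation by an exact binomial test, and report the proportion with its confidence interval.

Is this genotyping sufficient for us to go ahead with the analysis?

The four-copy array could attract misaligned reads and give misleading allele calls, but the outline assigns origin from single-copy SNPs outside it. I therefore see little route for the copy difference to favor one parent in the genotyping. Blood-stage parasites are haploid, and at 30-fold coverage, ten informative SNPs on each side give ample redundancy. Even if AT-rich sequence cuts local depth to a third and several markers drop out, each flank should remain clear.

I next wonder whether the flanks could conceal a different origin between them. Recombination in P. falciparum runs at roughly one centimorgan per 10 to 15 kb, making this interval about four to six centimorgans. I would expect around five to seven of 120 progeny to have a crossover within it, and those with discordant flanks are already listed separately. Double crossovers should occur in well under one progeny across the whole set. A local hotspot could raise that figure, but would also reveal itself through more discordant flanks. The array might gain or lose copies, though that would not change which parent supplied the surrounding interval.

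Repeated clones, mixed samples and selfed progeny could distort the counts much more, and step two deals with all three. That filtering will cost some precision. With 120 independent progeny, a proportion near one half has a 95% confidence interval of about nine percentage points either way, widening to about thirteen if only 60 remain. A slight imbalance could go undetected, but the reported interval will make that limit plain, and further genotyping would not narrow it.

Differences in growth or cloning success could also favor one haplotype. Since the aim concerns contribution to the recovered progeny, such selection is part of the quantity being measured, and the outline makes no claim that a departure arose during meiosis.

I am confident that this genotyping is sufficient for the stated aim, and the exact binomial test is appropriate. Go ahead with the analysis as written.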